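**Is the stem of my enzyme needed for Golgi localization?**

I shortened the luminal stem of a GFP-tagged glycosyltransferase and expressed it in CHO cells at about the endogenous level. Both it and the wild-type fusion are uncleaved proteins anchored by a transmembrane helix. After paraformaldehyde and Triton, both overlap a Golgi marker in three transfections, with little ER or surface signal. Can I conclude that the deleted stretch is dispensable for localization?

The usual first move is to quantify overlap with the Golgi marker in your fixed images, and here that is the right one.

Such images become risky when a protein cycles between membranes and a large cytosolic pool. Washing out that pool can make weak targeting look normal, even when other mutants look dispersed, and processing can also dislodge bound protein. Results vary across labs, so people studying those proteins should measure the organelle's share live and compare it with processed cells.

Both of your constructs span the membrane, however, so there is no soluble pool to lose. A sorting defect should appear as signal in another membrane compartment, such as the ER or cell surface.

Go ahead with the coverslips you have. Choose unsaturated cells of similar brightness, subtract background, define the Golgi from its marker, and compare the constructs under one rule across your three transfections. If the values agree, report that the stretch is dispensable for steady-state Golgi localization in these cells. Enzyme activity needs its own assay.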